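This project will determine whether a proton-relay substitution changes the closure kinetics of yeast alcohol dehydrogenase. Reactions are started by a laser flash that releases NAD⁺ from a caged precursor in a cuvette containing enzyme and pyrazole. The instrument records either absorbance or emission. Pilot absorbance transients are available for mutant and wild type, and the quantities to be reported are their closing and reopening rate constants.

We will estimate closure from tryptophan fluorescence with the fastest of three traps: pyrazole, trifluoroethanol and caprate. Pyrazole alone is insufficient because the substitution may slow its first-order chemistry after binding, producing a plateau that no concentration can raise.

Both proteins will be measured across released NAD⁺ (A) and trap (L) concentrations, with excitation at 295 nm, emission at 320–340 nm and controls for photolysis artifacts. Rates will be fitted to k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]).

The primary comparison will be mutant-to-wild-type ratios of k_lim and k_lim/K_A across traps. A large reduction unique to one will be attributed to its chemistry. If all agree, the pyrazole analysis will be retained.

Final constants will come from global numerical fits with species-specific fluorescence factors, checked against steady-state dissociation constants. Because closure is assumed to precede trapping, models requiring substantially different closure constants between traps will be rejected, however well they fit.

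This strategy has had little validation, and trapping may remain partly limiting, so estimates will be labeled model-dependent.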